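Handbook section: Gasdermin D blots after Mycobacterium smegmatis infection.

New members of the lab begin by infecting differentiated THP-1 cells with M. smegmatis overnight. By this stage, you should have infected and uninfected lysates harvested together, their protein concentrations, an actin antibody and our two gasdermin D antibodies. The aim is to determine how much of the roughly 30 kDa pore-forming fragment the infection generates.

1. Reserve a lane on every gel for differentiated THP-1 cells treated with LPS (100 ng/mL for four hours) followed by nigericin (20 µM for 30 minutes). This locates the pore-forming fragment. Mycobacterial infection can yield two bands near 30 kDa, of which only the upper matches it. The ladder cannot tell you which is which, and both antibodies may detect the pair.

2. Load 20 µg per lane on 12% Bis-Tris, run well down the gel and expose briefly, because bands 1–2 kDa apart merge easily.

3. Find the band aligned with the nigericin lane's fragment. Settle close calls by loading both lysates together, which removes differences between lanes.

4. Quantify that band alone, since including an equally strong neighbor doubles the reading. Divide its actin-normalized intensity by the uninfected equivalent, unless that is at background, in which case report band/actin.

5. Log any other band as unassigned, because its activity is undetermined. The pattern rests on little evidence, so check each new cell type afresh.

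6. Describe your result as cleavage, since a blot cannot show why cells died.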